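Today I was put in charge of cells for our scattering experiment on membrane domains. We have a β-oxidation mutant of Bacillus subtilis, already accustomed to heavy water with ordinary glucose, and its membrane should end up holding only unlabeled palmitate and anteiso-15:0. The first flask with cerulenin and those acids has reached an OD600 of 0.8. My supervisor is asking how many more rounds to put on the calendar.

Most people would multiply the dilutions, see that two 1:20 rounds leave one original chain in 400, and book one more. That would be right only if the drug silenced synthesis from the first minute. I should allow five to eight rounds in total for the cells to adapt and lose their native chains. Leaky synthesis might explain the delay, but that is untested, and the range itself is not well established.

The calendar will therefore stay provisional while GC/MS decides. From every round, I will make methyl esters and look for iso chains and anteiso-17:0. Our medium gives me another clue, because anything the cells make will be partly deuterated. Those chains elute earlier in broader peaks, and their spectra separate homemade palmitate from ours.

I will pair every round with a cerulenin flask lacking fatty acids. Cloudiness would reveal a failed block, but clarity would not prove a perfect one. We stop when the native signals are below our tolerance, and I will confirm that on the harvest.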